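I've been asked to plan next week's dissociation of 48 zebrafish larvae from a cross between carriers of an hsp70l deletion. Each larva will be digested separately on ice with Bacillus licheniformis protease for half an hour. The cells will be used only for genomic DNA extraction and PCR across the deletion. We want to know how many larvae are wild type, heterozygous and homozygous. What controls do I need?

A heat shock gene and a live digest make me pause. Larvae go on transcribing heat shock genes during dissociation on ice, probably in response to the procedure. If I were measuring hsp70l RNA, I couldn't take the cold sample as a picture of the intact fish, even if a warm digest agreed with it. I would need immediately homogenized larvae for comparison.

But these cells supply only genomic DNA. However much RNA a cell makes in that half hour, it carries the same alleles, and the PCR products will be the same sizes. RNA labeling or an intact expression baseline could not change a single call.

What I need are the ordinary genotyping controls. Known wild-type DNA will mark the full-length product, DNA from a carrier parent will show that both alleles amplify together, and a reaction without template will reveal contamination. I'll change tips between larvae and repeat any faint or ambiguous reactions.

I'll run the cold digest as planned and score all 48 from their bands.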